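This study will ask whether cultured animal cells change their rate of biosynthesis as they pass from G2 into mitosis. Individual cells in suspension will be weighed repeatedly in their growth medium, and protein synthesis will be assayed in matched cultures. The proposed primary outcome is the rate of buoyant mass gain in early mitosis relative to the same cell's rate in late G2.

Because mitotic swelling can bring in solutes that count as mass, the untreated ratio will not be interpreted as biosynthesis, even if protein synthesis also increases. Both measurements will be made with and without EIPA, at a dose shown to suppress swelling and preserve G2 growth. Provided EIPA leaves translation unchanged, the inhibited ratio will serve as our proxy, and the mean vehicle ratio minus the mean inhibited ratio will estimate the swelling-associated part. Otherwise, we will report the contributions as inseparable. Prior evidence is narrow, so no standard percentage will be subtracted.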